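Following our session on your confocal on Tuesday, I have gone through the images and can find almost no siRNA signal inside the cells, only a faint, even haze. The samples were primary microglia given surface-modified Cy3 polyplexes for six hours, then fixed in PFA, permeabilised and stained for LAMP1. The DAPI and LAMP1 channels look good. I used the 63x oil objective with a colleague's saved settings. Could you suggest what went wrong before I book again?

My best bet is that permeabilisation washed out the siRNA. PFA fixes short RNA poorly, and detergent, especially Triton, can extract it while leaving LAMP1 staining intact. The next suspect is the saved settings, which may not suit Cy3. Low uptake or degradation by the microglia comes third.

Before booking, check the image metadata for excitation at 543 or 561 nm and detection at roughly 570 to 620 nm. At the next session, start with a drop of polyplexes on a coverslip and a pinhole of one Airy unit. If that is dim but brightens with heparin, tight packing is quenching the dye, so dilute the labelled siRNA with unlabelled material.

Then compare live, fixed-only, and fixed and permeabilised cells at identical settings. Include untreated cells, since microglial autofluorescence could explain the haze. If puncta vanish after permeabilisation, use 4% PFA for 15 minutes followed by 0.05% saponin, keeping saponin in the antibody solutions. If even live cells are blank, try a two-hour time point and uncoated polyplexes to distinguish degradation from poor uptake.

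Should staining still remove the signal, image live with LysoTracker Deep Red instead.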